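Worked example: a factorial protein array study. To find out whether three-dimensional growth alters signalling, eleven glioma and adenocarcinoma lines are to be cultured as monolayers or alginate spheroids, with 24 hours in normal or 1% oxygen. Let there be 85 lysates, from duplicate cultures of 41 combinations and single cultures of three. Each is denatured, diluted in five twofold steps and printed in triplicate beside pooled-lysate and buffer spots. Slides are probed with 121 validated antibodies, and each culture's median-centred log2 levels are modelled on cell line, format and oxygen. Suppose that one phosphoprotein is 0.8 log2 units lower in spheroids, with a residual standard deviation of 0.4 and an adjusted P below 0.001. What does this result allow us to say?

We can say that this phosphoprotein is about 43% lower in alginate spheroids than in monolayers, relative to the other measured proteins and averaged over these lines and oxygen levels.

A difference of −0.8 log2 units is a ratio of 0.57. With about 42 cultures per format, the standard error is roughly 0.4 × √(2/42), or 0.09. The 95% interval is therefore about 0.63 to 0.97 log2 units, a reduction of 35–49%, and the adjusted P value allows for testing many antibodies.

Could the three unduplicated cultures distort this? The residual standard deviation already includes culture and measurement noise, and each culture carries only about one forty-second of its format's mean. Even if all three erred by two standard deviations in the same unhelpful direction, they would move the estimate by only about 0.06. They should stay in.

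All 44 combinations are represented, so format is not confounded with line or oxygen. Growth as alginate spheroids lowers this signalling readout on average across the panel.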